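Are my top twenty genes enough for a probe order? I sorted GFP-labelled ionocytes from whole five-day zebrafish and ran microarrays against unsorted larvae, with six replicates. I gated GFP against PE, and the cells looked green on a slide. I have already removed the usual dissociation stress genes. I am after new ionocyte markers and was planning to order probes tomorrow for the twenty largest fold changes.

Look up where those twenty are normally expressed first. A run of trypsin, elastase and chymotrypsinogen suggests that pancreas came along. Digestive cells can glow enough to fool both sorter and eye, in all six replicates. Their enormous, organ-exclusive transcripts clear array background easily, while modest ionocyte transcripts get flattened ratios. Removing stress genes leaves that untouched.

Shelve any such group and flag genes that covary with it. Then find established ionocyte-specific genes, even if they rank in the hundreds, pick candidates down to there, and hybridize your probes to intact fish.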